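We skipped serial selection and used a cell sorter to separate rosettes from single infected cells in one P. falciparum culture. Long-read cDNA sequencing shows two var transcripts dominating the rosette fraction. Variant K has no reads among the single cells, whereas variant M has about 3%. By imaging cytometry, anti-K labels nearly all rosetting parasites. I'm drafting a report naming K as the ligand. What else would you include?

A report written now could credit K with M's work. The sorter collects whole cells, so if rosetting cells display both proteins, K would be enriched and brightly labeled even if it bound nothing. M's few reads among single cells could simply come from rosettes that broke apart.

Test the two side by side. Express each NTS-DBLα, with each adjacent CIDR as a comparator. Measure binding to uninfected erythrocytes by flow cytometry, starting at 100 µg/ml for an hour on ice, with known positive and negative domains. Raise IgG against both NTS-DBLα proteins and compare rosette disruption at 0.1–100 µg/ml for an hour at 37°C, including an irrelevant IgG.

Stain both sorted fractions for both variants. Co-display is poorly documented, so look for it directly on your imaging cytometer with two colors and cross-adsorbed antibodies.

Report the variant that passes staining, binding and disruption. If K stains but fails both functional assays, it is probably a passenger.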